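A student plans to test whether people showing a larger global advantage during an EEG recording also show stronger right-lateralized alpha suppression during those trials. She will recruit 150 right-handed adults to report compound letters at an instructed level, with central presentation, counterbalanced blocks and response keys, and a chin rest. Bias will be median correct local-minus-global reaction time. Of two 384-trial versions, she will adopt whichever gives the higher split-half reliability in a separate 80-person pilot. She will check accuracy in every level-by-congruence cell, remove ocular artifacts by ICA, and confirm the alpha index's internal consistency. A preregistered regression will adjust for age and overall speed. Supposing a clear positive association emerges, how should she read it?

Both measures are differences, which can be noisy even when their components are measured well. The reliability pilot and the alpha consistency check address this, and independent noise would usually weaken an association. Because the pilot uses separate participants, choosing the better version does not capitalize on chance in the main sample.

High split-half reliability could still conceal something. Both halves share the same day's alertness, strategy and stimuli, so a highly consistent score need not reflect a lasting perceptual style. Selecting for consistency could even favour the version more sensitive to such temporary differences. That would threaten a claim about stable traits, but her question concerns behaviour and alpha during the same recording. A temporary attentional state that moves both is a legitimate source of that association, and within-session consistency is the appropriate kind of reliability.

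An artefact would need to affect both the reaction time difference and the hemispheric difference. Response preparation lateralizes activity in the alpha band, but counterbalanced keys make a systematic link with attended level unlikely. Central presentation, the chin rest and ocular correction limit contributions from stimulus position, viewing distance and eye movements. Slower responders may have larger difference scores and longer suppression, which the adjustment for overall speed largely addresses. Checking accuracy in each cell should expose speed-accuracy trading or participants reporting the wrong level on incongruent trials. Letter size and spacing will influence the global advantage, but they are the same for everyone and mainly limit generalization to other displays.

She should go ahead as planned and read a clear positive result as evidence that, among right-handed adults performing this task, those with a larger global advantage also showed more right-lateralized alpha suppression during that session, after allowing for age and speed. I am fairly confident in that reading, which implies neither causation nor an enduring trait.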